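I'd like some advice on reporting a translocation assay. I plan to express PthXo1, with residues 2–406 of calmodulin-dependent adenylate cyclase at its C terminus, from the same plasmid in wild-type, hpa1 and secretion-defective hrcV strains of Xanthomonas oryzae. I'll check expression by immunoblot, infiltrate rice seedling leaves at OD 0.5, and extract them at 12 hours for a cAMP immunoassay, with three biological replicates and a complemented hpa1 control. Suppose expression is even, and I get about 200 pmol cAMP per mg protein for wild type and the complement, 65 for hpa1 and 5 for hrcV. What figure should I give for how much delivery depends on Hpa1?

After subtracting the hrcV background, the mutant retains 60/195, or 31%, of the wild-type signal, so about 70% of delivery depends on Hpa1.

Could the large cyclase tag distort that? It would have to block delivery or affect the strains differently. The export signal is at the N terminus, away from the tag, and a wild-type signal 40 times background shows that the fusion is delivered well. Every strain carries the same evenly expressed fusion, so a general tag penalty cancels, and the readout doesn't require PthXo1's own activity. Complementation ties the loss to hpa1.

The figure holds. Report roughly 70% less PthXo1–Cya translocation at 12 hours without Hpa1, with the uncertainty from your replicates.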